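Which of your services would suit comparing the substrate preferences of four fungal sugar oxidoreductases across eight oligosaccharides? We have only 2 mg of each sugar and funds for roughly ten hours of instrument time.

A microplate activity screen, followed by a short HPAEC-PAD session to confirm products, would suit you best. I would allow about four hours for the plate reader and six for chromatography, since running all 32 combinations by chromatography would exceed your budget.

Make a 10 mM stock of each sugar. For a hexasaccharide, 2 mg gives about 200 µL, and shorter sugars give more. Testing all four enzymes at 0.2 and 2 mM, in duplicate 50 µL reactions in half-area plates, uses 88 µL of each stock and leaves enough for controls and follow-up.

For dehydrogenases, follow DCIP reduction at 520 nm. For oxidases, detect hydrogen peroxide with a peroxidase-coupled assay such as Amplex Red. Read for 10 to 15 minutes at 30 °C and a pH that suits the enzyme and assay, including blanks without enzyme and without sugar. Find suitable enzyme dilutions beforehand with a cheap known substrate, as this saves both sugar and paid time.

Express each enzyme's initial rates relative to its best substrate, because absolute rates from different assays are not directly comparable. The low concentration better reflects preference, while similar rates at both concentrations suggest saturation. You will get a ranking, with material left for perhaps one small kinetic curve per sugar.

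Six hours of HPAEC-PAD allows roughly eight to ten injections, including controls, so choose each enzyme's best substrate and any surprising result. If you plan to use a dehydrogenase on mixed sugars, spend two injections on an equimolar mixture at zero and about half conversion, since longer chains may be consumed first even when their separate rates are similar. LC-MS is the better follow-up if you need to identify products without standards. If any of the enzymes are lytic polysaccharide monooxygenases, these plate assays will not rank their substrates, so spend the time on MALDI-TOF or short LC-MS runs instead.

When booking, include the enzyme types, sugar list and storage buffers, and check whether equilibration counts toward your hours.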